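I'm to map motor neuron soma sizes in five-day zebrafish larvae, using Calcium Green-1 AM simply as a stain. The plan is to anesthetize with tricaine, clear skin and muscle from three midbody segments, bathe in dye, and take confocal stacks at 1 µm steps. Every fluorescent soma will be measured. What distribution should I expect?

The stain can't recognize a cell type, so my sample is whatever it reaches. When access does the choosing, removing tissue can both admit unwanted cells and break the path to wanted ones.

Here that path is probably the motor axons in the muscle. Clearing it could cut them and let dye reach interneurons. I might get a mixed distribution with motor neurons missing, and mistake small interneurons for a small motor class. How large that error would be is unknown.

I'll remove only the skin, on both sides, because dye on intact muscle labels most local motor neurons and few sensory cells. I'll use 50 µg/mL in Ringer's for a full hour in the dark, then wash well. The distribution should then cover roughly 84% of local motor neurons, with about 5% of labeled cells being something else, though those estimates rest on limited evidence with a proxy dye, Rhod-2.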